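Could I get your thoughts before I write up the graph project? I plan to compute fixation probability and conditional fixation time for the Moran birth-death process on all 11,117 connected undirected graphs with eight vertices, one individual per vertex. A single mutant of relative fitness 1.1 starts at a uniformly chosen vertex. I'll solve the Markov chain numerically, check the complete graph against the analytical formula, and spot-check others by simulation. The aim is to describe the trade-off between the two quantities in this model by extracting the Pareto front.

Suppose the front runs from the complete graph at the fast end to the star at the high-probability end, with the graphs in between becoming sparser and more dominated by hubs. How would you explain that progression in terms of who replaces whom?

I first wonder whether choosing fitness 1.1 dictates the ranking. With eight individuals, population size times selective advantage is 0.8, so selection and drift are comparable. The complete graph gives a fixation probability of 0.17, against 0.125 under neutrality, and I estimate roughly 0.20 for the star. Neither is near saturation, and solving 256 states resolves such differences easily. Another fitness could reshuffle close neighbours, but that only limits the claim to the fitness you specified.

Next I compare replacement rates. On the complete graph, every mutant competes directly with every resident, and fixation takes roughly 50 steps. On the star, the hub is overwritten in about seven steps out of eight, while a given leaf is overwritten only about once in 56. Fixation therefore takes several hundred steps.

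I would explain the progression as increasing shelter at the cost of slower spread. As edges concentrate on hubs, most mutants start on peripheral vertices that are rarely replaced. To spread, a mutant must capture a hub and then reproduce from it before being overwritten. Fitness helps at both stages, so the effective advantage approaches 1.1 squared in a large star. Most steps, however, merely overwrite the hub. Sparser, hub-dominated graphs thus buy higher fixation probability with longer waits, as your front shows.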